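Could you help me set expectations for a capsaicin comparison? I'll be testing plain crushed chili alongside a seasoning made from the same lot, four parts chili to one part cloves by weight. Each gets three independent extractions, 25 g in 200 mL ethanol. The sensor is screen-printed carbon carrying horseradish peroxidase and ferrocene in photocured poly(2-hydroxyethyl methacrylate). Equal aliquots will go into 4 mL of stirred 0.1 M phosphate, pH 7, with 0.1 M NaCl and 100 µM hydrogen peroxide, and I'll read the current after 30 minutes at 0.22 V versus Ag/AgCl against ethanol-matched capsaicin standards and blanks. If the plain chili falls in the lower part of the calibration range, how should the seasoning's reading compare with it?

By dilution alone, I'd expect the seasoning to read 80% of the plain chili. If that proved badly wrong despite clean blanks, straight standards and agreeing extractions, I'd look for something extracted from the sample that the standards never contain.

The sensor doesn't recognise capsaicin as a whole molecule. Peroxidase oxidises its methoxyphenol group, and that turnover gives rise to the current. Chili's own other phenolics could therefore inflate the reading, but they come from the same lot and fall to 80% along with the capsaicin, so they would hardly disturb the ratio.

Cloves, though, bring eugenol, which has the same methoxyphenol group, dissolves readily in ethanol and is a good peroxidase substrate. At roughly 10 to 15% by weight, 5 g of cloves supplies 500 to 750 mg, or about 3 to 5 mmol. At roughly 0.1 to 0.3% capsaicinoids, 25 g of plain chili supplies only about 0.1 to 0.25 mmol. The seasoning extract thus holds some tens of times more eugenol than capsaicin. Eugenol would need only around 1% of capsaicin's response per mole to make up the missing fifth, and as a smaller molecule it should enter the hydrogel at least as easily. The low potential limits direct electrode oxidation, but offers no protection against another substrate for the enzyme. With the chili low on the calibration, there is also plenty of room for the signal to rise.

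I'd expect the seasoning to read well above the plain chili, probably severalfold or beyond the calibration range, despite containing 20% less capsaicin. Enzyme saturation or limited peroxide may cap the response, so I can't give an exact factor. I'd run a clove-only extract, 5 g in 200 mL, to show the interference, and use HPLC for the real comparison. Standard addition would not remove the eugenol signal.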